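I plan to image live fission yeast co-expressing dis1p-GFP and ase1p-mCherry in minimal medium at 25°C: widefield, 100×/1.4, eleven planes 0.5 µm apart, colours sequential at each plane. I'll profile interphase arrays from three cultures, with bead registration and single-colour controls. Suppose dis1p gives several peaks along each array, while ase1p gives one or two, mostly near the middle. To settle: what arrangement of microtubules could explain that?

The likely arrangement is a bundle with one or two antiparallel overlaps near its middle, plus additional microtubules of different lengths running parallel to one another along each arm.

Interphase arrays generally have their minus ends near the nucleus and their plus ends facing the cell tips. Ase1p preferentially cross-links antiparallel microtubules, so its peaks should mark where the oppositely directed sets meet. Further out, neighbouring microtubules mostly point the same way and would recruit little ase1p. Dis1p, an XMAP215-family protein, can associate with both plus ends and the lattice. Its extra peaks could therefore mark staggered ends or stretches of parallel overlap.

Could the tags create the difference? One would have to confine ase1p artificially or gather dis1p into spurious spots. Central ase1p is just what its normal function predicts, however, and several sites along a bundle are reasonable for dis1p. Nothing in this pattern points to a tagging artefact. Bead registration and single-colour controls cover channel offset and bleed-through. Microtubules grow at roughly a few micrometres per minute, so movement between successive colour exposures is also far too small to produce different numbers of well-separated peaks.

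The working model is therefore an antiparallel core with staggered, parallel microtubules on either side. Polarity is inferred here, and the profiles do not establish that dis1p itself cross-links anything. Imaging dis1p with labelled tubulin would distinguish peaks at ends from peaks along overlaps.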